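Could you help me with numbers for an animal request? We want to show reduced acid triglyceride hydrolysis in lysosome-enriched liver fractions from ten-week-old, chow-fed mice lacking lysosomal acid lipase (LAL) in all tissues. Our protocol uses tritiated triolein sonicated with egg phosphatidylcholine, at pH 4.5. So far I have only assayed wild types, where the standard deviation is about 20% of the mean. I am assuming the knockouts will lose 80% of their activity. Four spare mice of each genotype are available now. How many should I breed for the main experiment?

The natural first move is to put your 80% loss into a power calculation, which would suggest that very few mice are needed. With your substrate, however, the true loss could be about zero. LAL works poorly on droplets coated only with phosphatidylcholine (PC), because it needs negatively charged phospholipids. Other liver acid lipases do not, and knockout fractions can show roughly 100% of wild-type activity. No amount of breeding would rescue that comparison.

1. Change the substrate to 300 µM triolein with 45 µM PC/phosphatidylinositol (3:1 molar). I would also include the optional 17 µM bis(monoacylglycero)phosphate. Make a second batch with 45 µM PC alone for comparison.
2. Dry each lipid mixture, sonicate it in 100 mM sodium acetate at pH 4.5, and add 5% fatty-acid-free albumin.
3. Prepare fractions from your spare mice and verify lysosomal enrichment in both genotypes, as lipid-laden livers separate badly.
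4. Mix substrate with an equal volume of fraction containing 50 µg protein, and incubate for one hour at 37 °C. Match detergent throughout, because Triton X-100 lowers activity.
5. Test every fraction on both substrates with vehicle, 20 µM Lalistat 2 and 20 µM orlistat. Vehicle minus Lalistat estimates LAL. Report what remains separately, in absolute units.
6. Take the genotype difference Δ and the between-mouse SD from the charged substrate. For 80% power, request about n = 16(SD/Δ)² + 1 per group. If Δ were twice the SD, that would mean five.

The charged substrate should widen the gap, Lalistat should hardly touch the knockouts, and orlistat should remove most activity in everyone. LAL's need for negative charge is well established, but evidence for fully matching totals on PC is thin, so let your own pilot set the numbers. Afterwards, keep the PC recipe for questions about the other lipases.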